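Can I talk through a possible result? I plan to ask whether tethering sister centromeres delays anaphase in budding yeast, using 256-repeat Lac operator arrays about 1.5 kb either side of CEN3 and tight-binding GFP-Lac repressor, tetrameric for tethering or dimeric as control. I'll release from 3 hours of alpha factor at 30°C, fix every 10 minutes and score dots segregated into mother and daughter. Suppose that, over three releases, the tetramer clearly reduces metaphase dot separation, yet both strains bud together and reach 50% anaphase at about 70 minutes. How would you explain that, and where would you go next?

I'd take that to mean that the spindle checkpoint can be satisfied without the normal degree of separation between sister centromeres. The likeliest explanation is that it responds to attachment and tension at each kinetochore, and your tether leaves those intact.

Think about where the force goes. Microtubules pull on the kinetochores, and the linked arrays resist from just behind them. A stiffer link gives less visible separation while carrying as much load, so the kinetochores can still stretch internally and stabilise their attachments. The repressor links are noncovalent, so it's also reasonable that they give way once cohesin is cleaved and the spindle pulls steadily.

I do wonder whether tethering just one chromosome out of sixteen is enough to reveal anything. But the checkpoint is built to respond to a single faulty chromosome, and you've shown that the tether acts in a substantial share of cells. If those cells were being held up for long, the anaphase curve would shift or develop a tail. Matching budding times also mean that an earlier start isn't hiding a longer mitosis. Your sampling could miss a few minutes, so I'd report the difference with its interval, but I'd believe there is no substantial delay.

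Next I'd film single cells with a spindle pole marker, and ask whether those whose dots never visibly separate in metaphase still enter anaphase on time. That would tell you whether any resolvable separation is needed, which population counts can't. Then I'd label the inner and outer kinetochore in different colours and compare their spacing in the two strains. It's a demanding measurement, at tens of nanometres, and you'd need to pick out the chromosome III kinetochores. But normal spacing within kinetochores, despite reduced spacing between sisters, would support the idea that the relevant sensing happens inside each one.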